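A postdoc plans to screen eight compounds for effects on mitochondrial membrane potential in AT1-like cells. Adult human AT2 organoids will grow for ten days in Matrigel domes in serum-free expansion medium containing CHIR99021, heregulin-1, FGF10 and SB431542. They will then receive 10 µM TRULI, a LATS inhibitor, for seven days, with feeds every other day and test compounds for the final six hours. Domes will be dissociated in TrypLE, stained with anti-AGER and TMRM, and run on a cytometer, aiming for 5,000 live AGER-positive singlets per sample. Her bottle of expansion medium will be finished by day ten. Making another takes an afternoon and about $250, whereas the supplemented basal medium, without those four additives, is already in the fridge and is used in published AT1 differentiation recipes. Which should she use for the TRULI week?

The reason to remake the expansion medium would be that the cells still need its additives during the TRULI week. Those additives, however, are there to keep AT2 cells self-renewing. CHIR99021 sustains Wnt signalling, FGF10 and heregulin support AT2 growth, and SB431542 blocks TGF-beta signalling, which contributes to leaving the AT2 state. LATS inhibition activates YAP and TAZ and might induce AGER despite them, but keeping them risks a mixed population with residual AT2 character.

How much would a mixture actually cost her? She is gating on AGER, so cells that remain AT2 are simply excluded. She needs some cells to differentiate, and she needs those cells to reach the cytometer singly and in good health. Purity is therefore worth less here than it would be for a bulk lysate, while injury matters more, because it can lower the very potential that TMRM reports.

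That sets the criterion, but it cannot tell her which medium meets it. The answer comes from limited experimental evidence in adult alveolar organoids and could not be predicted from the pathways. LATS inhibition produces strongly AGER-positive cells even in complete expansion medium, and those cultures keep growing and can be dissociated. Combined with withdrawal, it gives strong markers but can leave compact, vacuolated organoids that are very hard to separate without harming the cells.

She should spend the afternoon and the $250, and add 10 µM TRULI to complete expansion medium for all seven days. Many of the gated cells will be transitional, so her conclusions should stay limited to AT1-like cells. Because the gain in live yield is uncertain, she should first digest a spare dome, inspecting every four minutes for up to thirty, and count live AGER-positive singlets to decide how many domes to pool.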